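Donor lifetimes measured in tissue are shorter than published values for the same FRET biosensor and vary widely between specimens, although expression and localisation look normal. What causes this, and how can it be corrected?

The likeliest cause is tissue autofluorescence, which often has short lifetime components and contributes a different share of the photons in each specimen. Image unlabelled tissue at identical settings, and plot your sensor lifetimes against brightness. If dim or deep regions read shortest, background is probably responsible. On a phasor plot, specimens will spread along a line towards the unlabelled tissue.

To correct it, narrow the emission filter, analyse only regions about ten times brighter than background, and include the measured background decay in the fit. Alternatively, fit the whole field with two exponentials, if the data support both, then fix the fast lifetime when fitting each region. Report only the slower lifetime, since averaging them puts the autofluorescence back. Check that the fast component resembles unlabelled tissue, because strong FRET also decays quickly. With two-photon excitation, block collagen second harmonic light too. A brighter or redder donor is the fallback.

If background is negligible, measure a donor-only construct in the same tissue. A short lifetime there points to the environment or instrument. Fixation, mounting medium, temperature and pH all matter, so standardise them and image live where possible. Check the instrument with a measured response function and a reference dye, such as fluorescein at high pH (about 4.0 ns), and keep count rates low enough to avoid pile-up.

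If the donor alone reads normally, the extra FRET is real. Shortening in the brightest regions suggests intermolecular transfer, which lower expression reduces. Otherwise, test for true activity differences with an unresponsive mutant.

Report changes against controls in the same tissue, since published values rarely transfer and intensity-weighted and amplitude-weighted means can differ substantially.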